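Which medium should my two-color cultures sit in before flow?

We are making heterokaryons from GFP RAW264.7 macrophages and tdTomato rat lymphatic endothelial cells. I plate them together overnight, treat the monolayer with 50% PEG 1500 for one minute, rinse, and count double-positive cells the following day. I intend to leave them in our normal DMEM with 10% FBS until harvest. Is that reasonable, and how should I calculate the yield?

Yes, your normal growth medium is the right choice.

Serum becomes a problem when you rely on macrophages and lymphatic endothelial cells to fuse by themselves. They seldom do so in rich medium, which is why spontaneous fusion assays move them into serum-free DMEM with 1% BSA after attachment. You are using PEG, however. It forces adjacent membranes together by dehydrating their surfaces, so your yield does not depend on a response to days of starvation. Withholding serum afterward would add stress to cells that need to recover.

You can go ahead as follows.

1. Plate the mixture densely enough for the two cell types to touch. Include a mixed well that will receive no PEG, along with wells of each line alone.
2. After attachment, rinse with warm plain DMEM and drain thoroughly, as usual, so that residual liquid does not dilute the PEG.
3. Apply the warmed PEG for your one-minute exposure. Treat the single-line wells too, and give the mock well plain DMEM.
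4. Dilute gradually with warm DMEM over several minutes, then wash gently three times. The membranes are fragile at this stage.
5. Return every well to DMEM with 10% FBS until the next day.
6. Detach the cells gently and add a viability dye. Set compensation with single-color samples, and combine some of the separately treated lines just before acquisition to estimate false double-positives.
7. Gate on live single cells, checking that your scatter gates admit large heterokaryons. Calculate the yield as 100 × GFP and tdTomato double-positive cells / all tdTomato-positive cells, and report the mock value beside it.
8. Examine a parallel well with a nuclear stain. Real heterokaryons contain at least two intact nuclei in a cytoplasm filled with both proteins.

If the yield disappoints, adjust cell density and PEG exposure while watching viability.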